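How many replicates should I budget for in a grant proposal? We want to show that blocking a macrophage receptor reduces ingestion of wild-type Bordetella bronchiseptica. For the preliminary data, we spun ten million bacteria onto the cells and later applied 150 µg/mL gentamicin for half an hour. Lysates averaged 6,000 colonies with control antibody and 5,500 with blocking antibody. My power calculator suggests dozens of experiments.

Remeasure the effect before budgeting. Genuine recovery may be only 1,000 colonies, so extracellular survivors could be disguising a halving as your 8% drop.

A half-hour kill can demand roughly 1 mg/mL gentamicin. That estimate is thinly supported, so try 0.25–2 mg/mL for 30 minutes on your complete inoculum without cells, wash, and plate whole samples. Pick the lowest dose giving zero colonies on repeated attempts.

Rerun the pilot at that dose, omitting the spin so that macrophages stay intact and exclude the drug. Calculate power from the new means and variance.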